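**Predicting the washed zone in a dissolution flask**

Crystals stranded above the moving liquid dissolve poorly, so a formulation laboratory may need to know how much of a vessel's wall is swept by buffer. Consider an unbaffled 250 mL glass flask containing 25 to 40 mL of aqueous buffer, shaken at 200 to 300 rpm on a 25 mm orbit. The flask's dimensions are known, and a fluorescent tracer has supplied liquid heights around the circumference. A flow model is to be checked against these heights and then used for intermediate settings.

The decisive choice is how the heel of the flask meets its conical wall. Stacking a cone on a quarter torus produces an abrupt change of slope. A paraboloid calculation suggests that this is harmless, since the wall moves by under a millimetre. In a flow simulation, however, it can depress the crest and trailing contact line by as much as 15 mm or so and add a spurious shoulder. Modest errors in contact angle and surface tension are far less important.

Construct a tangent profile instead. For maximum inner radius R, heel radius r and wall angle α from vertical, sweep the heel through 90° + α, ending at height r(1 + sin α) and radius R − r(1 − cos α).

Next, drive a volume-of-fluid model with a rotating horizontal acceleration of (2πn)²d₀/2, where n is in revolutions per second and d₀ is the orbit diameter. Use k-ω SST turbulence and wall cells of about 140 µm, which need not resolve the aqueous film. Plot the height of the 0.5 liquid fraction against angle.

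Crests should be at most about 3 mm low. Evidence on the junction's influence across settings is sparse, so inspect every tail for a shoulder at that level.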